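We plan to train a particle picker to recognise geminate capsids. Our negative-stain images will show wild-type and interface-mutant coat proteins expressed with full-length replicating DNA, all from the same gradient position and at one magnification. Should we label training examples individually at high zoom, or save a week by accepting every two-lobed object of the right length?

The quicker route lets shape stand for identity, and then anything that mimics the shape is counted too. People mapping radioactive grains with gas detectors overcount this way, because dust and air pockets also make spots, probably through discharge.

Your false spots would be doubles, two neighbouring isometric shells. With full-length DNA, even protein incapable of forming the geminate interface can make plenty, and they band where wild type does. Your picker would learn to report capsids in samples that have none.

Label individually, including the wild-type images, which will also contain doubles. Give pairs with two rounded outlines their own class, and leave unclear ones out of training. Mark a particle as geminate only if a straight seam spans its entire width.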